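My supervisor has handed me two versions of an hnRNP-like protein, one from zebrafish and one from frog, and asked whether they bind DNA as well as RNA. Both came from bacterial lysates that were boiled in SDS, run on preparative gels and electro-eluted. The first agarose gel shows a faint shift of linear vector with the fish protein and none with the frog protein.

I can't trust either result yet, because E. coli RNA may have survived purification and be competing with the vector. Evidence for this covers few proteins, so I'll test mine directly. Each gets parallel titrations after RNase A/T1 or buffer pretreatment, with vector plus RNase controlling for shifts from the enzyme. A stronger shift after digestion would indicate masking.

I also need treated protein that stays in the supernatant, shows no RNA on a gel, and reads roughly 0.5–0.7 at A260/280 after cleanup. Otherwise, I'll try anion exchange or on-column urea washing followed by refolding.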